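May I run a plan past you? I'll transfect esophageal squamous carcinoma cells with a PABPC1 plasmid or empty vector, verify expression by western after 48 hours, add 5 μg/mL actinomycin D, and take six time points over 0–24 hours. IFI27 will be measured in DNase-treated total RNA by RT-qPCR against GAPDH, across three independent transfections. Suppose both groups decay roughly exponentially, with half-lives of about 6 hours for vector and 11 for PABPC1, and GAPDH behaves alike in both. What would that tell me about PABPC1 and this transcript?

With transcription blocked, I'm looking at the loss of existing RNA, so a difference in starting IFI27 abundance shouldn't by itself change the slope. Half-lives of 6 and 11 hours correspond to decay constants of about 0.116 and 0.063 per hour. By 24 hours, that leaves roughly 6% versus 22%, a separation that qPCR should resolve comfortably.

My first hesitation is actinomycin D itself, which stresses cells and can change RNA turnover, particularly late in a long chase. But both groups receive the same dose, one ample to block transcription. To create this result, the drug would have to act differently in the PABPC1 cells, enough to nearly halve the decay rate. Roughly exponential curves and similar GAPDH behaviour give no hint of such a difference or of a late collapse in one group. I'd treat the absolute half-lives as specific to the assay, but I wouldn't discount the comparison.

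I also consider that GAPDH decays during the chase, which makes normalised half-lives look longer. Since it behaves alike in both groups, it subtracts the same amount from each decay constant. If its half-life were 24 hours, for illustration, the corrected IFI27 values would be roughly 5 and 7.5 hours. The fold change would shrink somewhat, but the difference in rates would remain.

I'd conclude that PABPC1 overexpression stabilises IFI27 mRNA in these cells, extending its apparent half-life about 1.8-fold. That fits PABPC1's role in binding poly(A) tails and regulating decay. Whether it acts directly on this transcript, how selective the effect is and whether endogenous PABPC1 is required are separate questions for binding assays, other transcripts and knockdown.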